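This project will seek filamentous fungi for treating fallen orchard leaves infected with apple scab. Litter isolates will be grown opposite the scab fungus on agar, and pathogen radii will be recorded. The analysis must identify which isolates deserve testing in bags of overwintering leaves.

**Outcomes.** We will score inhibition and regrowth separately for two pathogen strains, with three plates per pairing. In the ash dieback fungus, moderate inhibition does not predict regrowth, and loss of regrowth can depend on the strain. Our hunch is that radii alone could mislead with scab too.

**Inhibition.** Before controls reach the edge, we will average the radius facing the neighbor and those 45° to either side. We will calculate 100 × (C − T)/C from solitary (C) and paired (T) colonies. Non-antagonistic and self-paired controls will show what merely having a neighbor does.

**Regrowth.** Equal pathogen plugs from all plates will spend two weeks on fresh medium. We will report growth as a percentage of the untreated control and record antagonist outgrowth. On the suspicion that a transferred antagonist could produce false kills, we will check zeros by viability staining of identifiable scab hyphae.

**Decision.** If all colonies recover normally, or confirmed killing follows inhibition, we will rank on inhibition above the non-antagonistic baseline. Otherwise, both killers and reversible inhibitors will enter the leaf bags after identity and safety checks.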